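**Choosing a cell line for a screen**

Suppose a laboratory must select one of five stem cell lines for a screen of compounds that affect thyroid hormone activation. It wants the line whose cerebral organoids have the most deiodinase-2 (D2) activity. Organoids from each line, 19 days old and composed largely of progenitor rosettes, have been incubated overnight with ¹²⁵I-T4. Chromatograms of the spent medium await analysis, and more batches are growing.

The ranking should come from sonicates. Progenitor-rich organoids can contain active D2 yet release no detectable T3, so the medium chromatograms could lead the laboratory to discard its best line. Retention within cells is one unproven explanation, and breakdown by deiodinase-3 (D3) is another.

Harvest all lines at an identical age and sonicate several pools per batch on ice. As conditions to pilot, incubate 50–100 µg protein in 200 µL of phosphate-EDTA-sucrose buffer with 20 mM dithiothreitol, freshly purified outer-ring tracer and 1–2 nM T4. Supply 10 nM unlabeled T3 to compete for D3. After 1–3 hours at 37°C, extract the entire mixture with two volumes of cold methanol, centrifuge, and analyze the supernatant by radiochromatography.

The rate equals 2 × fraction of counts in T3 above a tissue-free blank × total pmol T4 ÷ (mg protein × hours). Conversion must be linear and below 20%, with the same T4 concentration throughout. Rank the lines using batch means. Because these describe enzyme capacity, even the winning line may be unsuitable for a screen that samples medium.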